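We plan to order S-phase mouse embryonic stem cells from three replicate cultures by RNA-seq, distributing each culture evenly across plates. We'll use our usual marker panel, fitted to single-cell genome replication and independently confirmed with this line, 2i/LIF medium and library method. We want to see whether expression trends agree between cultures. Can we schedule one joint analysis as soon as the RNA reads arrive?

Plate effects are the obvious concern, but your even distribution keeps them from masquerading as culture differences.

The comparison also rests on a ready-made gene list, and such lists can misplace cells unlike those they were chosen in. That is probably why Seurat's human tumor markers can call most S-phase mouse stem cells G1. Bad staging would distort all three trends together.

For that problem to arise, though, the markers must cross from one system into another. Yours were derived against replication in the same line under the same conditions, and you are using them only within S.

Go ahead with the schedule. Build one diffusion map from the panel, order the cells, and compare the three cultures' trends along it.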